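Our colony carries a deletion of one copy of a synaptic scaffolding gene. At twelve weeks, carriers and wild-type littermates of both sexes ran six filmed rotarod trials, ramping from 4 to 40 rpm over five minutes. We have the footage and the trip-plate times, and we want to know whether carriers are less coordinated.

A trip-plate time accumulates in two stages: the mouse keeps pace, then may grip the rod and circle with it before dropping. Therefore:

Genotype gap in mean fall time = gap before the first full passive revolution + gap afterward.

Carriers that walk normally but let go promptly would look clumsy by fall time, yet normal if timing ended at that revolution. So score both moments and count revolutions, treating trials without any as all walking. An early gap supports poor coordination. A gap arising afterward, with fewer revolutions, points toward grip or motivation.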